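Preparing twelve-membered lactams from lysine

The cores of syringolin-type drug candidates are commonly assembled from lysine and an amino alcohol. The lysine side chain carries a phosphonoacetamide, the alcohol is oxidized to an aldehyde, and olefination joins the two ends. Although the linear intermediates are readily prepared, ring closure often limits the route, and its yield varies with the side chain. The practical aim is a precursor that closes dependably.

Temporary amide alkylation meets this aim, provided the correct nitrogen is chosen. A 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen promotes closure. On the central amide, the intuitive folding point, it can prevent closure, probably by hindering the adjacent aldehyde.

1. Alkylate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents) and NaBH₃CN in methanol containing acetic acid, at 40 °C overnight.
2. Introduce the phosphonate with diethylphosphonoacetyl imidazolide (2 equivalents) in aqueous dioxane containing Na₂CO₃.
3. Couple the unprotected amino alcohol with PyAOP and DIPEA.
4. Oxidize for 90 minutes with Dess–Martin periodinane (1.2 equivalents) in dichloromethane, and wash with thiosulfate and bicarbonate.
5. Add the aldehyde during two hours to zinc triflate, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF. Stir overnight at room temperature and about 5 mM.
6. Deprotect in 9:1 TFA/thioanisole for four hours at 50 °C.

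The positional rule rests on limited evidence. For other ring sizes or reactions, test both placements and an unsubstituted control on a small scale.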